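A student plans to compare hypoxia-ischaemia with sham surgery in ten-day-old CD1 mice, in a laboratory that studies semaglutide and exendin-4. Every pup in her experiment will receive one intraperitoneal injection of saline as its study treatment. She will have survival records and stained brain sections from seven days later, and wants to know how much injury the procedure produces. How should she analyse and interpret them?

Question 1. What would a hasty interpretation get wrong?

It might blame deaths or high scores on a drug effect, simply because the model and age are familiar from semaglutide work. That concern arises when injured pups actually receive semaglutide, which causes rapid, lasting hypoglycaemia and fails to reduce injury scores at 0.5 µg/g. These pups receive saline. No GLP-1 receptor agonist is present to affect the outcome by any route, so the ordinary comparison with sham animals is the right one.

Question 2. What steps should she follow?

She should allocate pups randomly within each litter, balancing the sexes between groups. The injury group undergoes carotid ligation and hypoxia under the approved protocol. Shams receive matching anaesthesia and exposure of the artery, with neither ligation nor hypoxia. She should keep temperature, time away from the dam and saline volume per gram the same, and provide the usual postoperative care.

At seven days, she should process all brains alike, select matching anatomical levels and have the coded sections scored by someone unaware of the groups. She should record deaths by group and handle them by a rule chosen in advance. Finally, she should plot the individual scores and compare the groups with a method suited to ordinal data that accounts for litter, reporting the difference with its confidence interval.

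Question 3. If the injured group scores higher, what can she conclude?

She can attribute the difference to the hypoxia-ischaemia procedure. Both groups share the anaesthesia, incision, handling and injection, and any bodily disturbance caused by the insult is part of the model that she set out to measure. She should run the experiment as designed and report the difference from sham as the injury produced by the procedure.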